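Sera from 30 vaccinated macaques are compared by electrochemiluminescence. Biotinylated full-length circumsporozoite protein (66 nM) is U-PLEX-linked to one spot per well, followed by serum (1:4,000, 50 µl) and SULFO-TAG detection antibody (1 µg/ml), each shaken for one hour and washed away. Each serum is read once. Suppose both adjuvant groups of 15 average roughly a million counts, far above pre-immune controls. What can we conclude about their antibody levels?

If I called these adjuvants equivalent and turned out to be wrong, where would the error have entered? The pre-immune controls show that the binding is vaccine-induced, but they cannot show whether more antibody would still produce more light. That leaves saturation unchecked.

Electrochemiluminescence has a wide range, and 1:4,000 sounds generous, so I need some rough numbers. A strong circumsporozoite response could reach 100 to 1,000 µg/ml of specific IgG, putting about 1 to 12 ng into each well. A spot of around a square millimetre can hold only a few nanograms of IgG, however much antigen was offered during coating. The 1 µg/ml detection antibody is probably in excess, but the spot could well be filling up. A million counts is also around the upper end of this platform's usual working range.

How much compression would matter? Near the plateau, a severalfold concentration difference could shrink to a small difference in counts. Tightly bunched readings across animals would strengthen my suspicion, although a single dilution cannot establish where each serum sits on its curve.

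I can conclude that both groups made strong antibody responses, but not that their levels are similar, because the readings are probably compressed near the assay's ceiling. I would rerun the sera at 1:4,000, 1:16,000, 1:64,000 and 1:256,000 alongside a reference pool, then compare interpolated levels where counts fall in proportion to dilution. Only that will show whether either adjuvant did better.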